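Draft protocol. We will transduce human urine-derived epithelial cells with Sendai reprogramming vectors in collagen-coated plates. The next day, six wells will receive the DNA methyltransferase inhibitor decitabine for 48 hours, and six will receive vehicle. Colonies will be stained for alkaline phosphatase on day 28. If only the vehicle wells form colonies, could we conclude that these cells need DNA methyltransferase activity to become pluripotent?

Comments. The inhibitor has two possible targets in this design, the process under study and the means of delivering the factors. A compound that triggers antiviral defences can extinguish a self-copying RNA vector, and the result looks just like a biological block.

Decitabine can induce interferon response genes, so empty wells might mean only that Sendai was lost. This is a suspicion for your drug and cells, based on CM272. That G9a/DNMT1 inhibitor can abolish fibroblast colonies when added after Sendai, probably through interferon, yet it helps plasmid reprogramming and roughly triples lentiviral yield without increasing transgene expression. You could thus label a useful drug a blocker, and more replicates would only repeat the error. Revise as follows.

1. Reduce the Sendai comparison to three wells per arm, allowing for total failure with the drug.
2. Measure OAS1, MX1 and MX2 after treatment.
3. Track vector RNA and viability during week one. Loss of RNA from healthy cells would suggest restriction of the vector.
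4. Test the biological question with episomal plasmids or inducible lentivirus, and omit the inhibitor from Sendai cultures needed for making lines.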